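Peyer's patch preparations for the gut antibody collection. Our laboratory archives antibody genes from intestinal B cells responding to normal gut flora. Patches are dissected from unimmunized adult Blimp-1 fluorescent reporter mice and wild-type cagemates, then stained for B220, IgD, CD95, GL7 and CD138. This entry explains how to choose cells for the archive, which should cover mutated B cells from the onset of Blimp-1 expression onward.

Requiring high GL7 risks losing mutated cells, because germinal center cells appear to give up this marker as they gain Blimp-1. The starting gates below come from limited work on early spleen responses. Gut responses are chronic, so treat them as provisional until sequenced.

1. Take B220-positive, IgD-low, CD95-positive cells at every GL7 level, so that advanced cells remain available.
2. View GL7 against the reporter. Use cagemate germinal center cells to mark where real signal begins, then separate dim from bright. CD138 is a useful guide because it favors bright cells.
3. Provisionally keep both GL7-positive reporter fractions and the GL7-low or negative bright fraction. The last is the mutated population that routine gating misses.
4. Provisionally reject GL7-negative dim cells. In spleen they appear mostly germline, so brightness decides what is worth keeping once GL7 is gone.
5. Collect B220-intermediate, CD138-positive plasma cells separately. They are mostly unmutated early after priming but may be well mutated here.
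6. Avoid a general CD138 exclusion or any light or dark zone filter, as each would cut into the desired fractions.
7. Index-sort into PCR plates, since bright cells seldom clone on feeders. Use the stored B220, CD95 and CD138 values to distinguish GL7-low bright cells from adjacent plasma cells.
8. Sequence a few cells from all five fractions, because only sampling rejects can expose a loss. Include splenic follicular B cells for background error and reporter-negative patch germinal center cells as the mutated comparison.
9. Drop out-of-frame sequences and those with premature stops, and ignore bases below quality 30, so that artifacts are not counted. Multiply germline mismatches by 100 and divide by the bases assessed.
10. Archive any fraction in which most cells exceed background, even if that overturns step 4. Test binding separately, since mutation does not show that an antibody recognizes gut flora.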